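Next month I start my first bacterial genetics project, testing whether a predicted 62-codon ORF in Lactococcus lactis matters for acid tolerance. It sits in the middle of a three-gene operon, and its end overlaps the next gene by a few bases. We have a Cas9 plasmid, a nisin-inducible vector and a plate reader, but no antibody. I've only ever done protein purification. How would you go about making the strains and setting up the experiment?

I'd use Cas9 to introduce an early stop codon, because a deletion could remove the next gene's start or ribosome binding site. Put one or two stops as early as possible, ideally at codon 2, since even a short leftover peptide might stay active and make the ORF look dispensable. Recode any likely alternative in-frame start, sparing the next gene's start and ribosome binding site, and disrupt the PAM. Supply a repair template with roughly 1 kb arms, sequence the region, cure the plasmid and freeze two independent mutants.

The overlap suggests translational coupling, so even a stop could reduce downstream expression. Complementation is therefore your key test. Clone the untagged ORF into the nisin vector, and compare that rescued mutant with parent and mutant carrying empty vector. Check first that your host has nisRK, as NZ9000 does and MG1363 does not. Try 0.1, 1 and 5 ng/mL nisin, treating all strains alike. Rescue needs no antibody, and if it fails, try supplying the downstream gene.

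Grow cells at 30 °C without shaking in M17 with 0.5% glucose. For growth curves, start at OD600 0.05 in medium adjusted to pH 7, 5.5 and 5 with lactic acid. For survival, expose cells at OD600 0.4 to about pH 4, plating dilutions at 0, 30, 60 and 120 minutes. Repeat on three separate days.

Pilot the challenge on the parent while you clone, aiming for about 10% survival. Always harvest at the same OD, because Lactococcus acidifies its medium and adapts as it grows.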